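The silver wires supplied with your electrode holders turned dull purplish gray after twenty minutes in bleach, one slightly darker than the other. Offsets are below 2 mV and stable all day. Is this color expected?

Yes, dull purplish gray is the expected color. Bleach coats the silver with silver chloride, which darkens to gray, purple or brown with light exposure. Small differences in surface finish, coating thickness and light account for one wire being darker, and the two do not need to match. Offsets below 2 mV that hold all day show that both are working well, so you can use them as they are.

A few habits will help the coating last:

- Rinse the wires with distilled water after use, and store them dry and away from bright light.
- Lightly fire-polish the back ends of your glass capillaries, since sharp edges scraping the wire are a common cause of wear.
- Fill pipettes just enough to cover a few millimeters of coated wire, which keeps solution off the bare silver and out of the holder.

Rechloride when you see shiny patches or the offset starts to grow or drift. Clean the wire with fine abrasive paper, wipe it with ethanol, rinse it, and repeat the same twenty minutes in bleach, followed by a thorough rinse. Leave the end that contacts the holder pin bare so that it makes a good electrical connection.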